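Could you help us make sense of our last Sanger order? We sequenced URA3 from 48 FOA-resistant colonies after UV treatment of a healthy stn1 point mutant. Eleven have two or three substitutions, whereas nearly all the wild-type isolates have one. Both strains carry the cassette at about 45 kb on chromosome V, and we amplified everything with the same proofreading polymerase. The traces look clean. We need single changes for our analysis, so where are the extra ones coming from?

The extra changes are most likely real mutation clusters caused by UV damage to single-stranded DNA. Stn1 limits resection at telomeres, and even a healthy mutant may have occasional cells in which resection reaches your cassette, 45 kb from the left end. Lesions there cannot be removed by excision repair, so error-prone bypass can leave several substitutions together, and those few cells can supply a large share of your resistant colonies. PCR error is unlikely because it would affect both strains and rarely shows in directly sequenced products.

Confirm a few from restreaked colonies with fresh PCR, then check strand bias. Resection from the left telomere removes the top reference strand, so changes should favor bottom-strand dipyrimidines, appearing at G or A in the chromosome reference. An identical change recurring across isolates would instead suggest a preexisting variant, so sequence the starting stock too.

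The decisive test is to repeat with URA3 far from any telomere in both strains, including unirradiated controls. Go well over 100 kb in, since resection in a capping mutant can reach 70 kb or more and your allele's reach is unknown. The excess should disappear there, and deleting EXO1 should reduce it at the present site.

That internal reporter is also your best source of single changes. For now, analyze the single-change isolates and report the eleven separately, counting each as one event. Don't discard them, because they may be evidence of a capping defect in your allele.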